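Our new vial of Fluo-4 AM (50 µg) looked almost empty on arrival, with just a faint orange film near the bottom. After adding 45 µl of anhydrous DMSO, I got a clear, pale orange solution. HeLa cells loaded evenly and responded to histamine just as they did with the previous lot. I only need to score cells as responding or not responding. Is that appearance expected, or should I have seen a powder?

Yes, that appearance is expected. Fifty micrograms is a tiny amount of material, and it commonly dries down as a thin orange film or speck, so the vial can look empty. A clear, pale orange solution in DMSO is normal too, and your 45 µl gives a stock of about 1 mM.

Even loading and a histamine response matching the previous lot are the checks that matter for scoring cells as responding or not, so carry on with your usual protocol.

Store the remainder in small, tightly capped aliquots at -20 °C, dark and with desiccant. Let each one reach room temperature before opening, because condensation slowly hydrolyses the AM ester.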